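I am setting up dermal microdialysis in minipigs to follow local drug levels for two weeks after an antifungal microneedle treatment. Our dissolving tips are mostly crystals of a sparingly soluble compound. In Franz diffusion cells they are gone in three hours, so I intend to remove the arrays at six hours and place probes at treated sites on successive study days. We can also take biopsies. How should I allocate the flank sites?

Spend your first sites on different wear periods. Skin in a Franz cell sits over buffer, whereas the same crystal-rich tips may take days to hydrate and detach in a living pig. At six hours you could discard almost all the drug, then spend two weeks probing empty skin.

Assign sites on each animal to 24, 48 and 96 hours under the intended dressing, rotating positions between animals. Confirm penetration by imaging where possible, because poorly inserted needles also survive.

At each removal, photograph the tips under magnification and extract the array, dressing and surface swabs. Subtracting that recovery from the load tells you only the most that could have entered. Assay biopsies of cleaned skin to learn what stayed there. At matching sites, collect dialysate around removal and over the following days. A signal that promptly vanishes suggests little depot, provided probe recovery is adequate.

Run the two-week profile with the earliest well-tolerated removal that gives bare backings, no further drop in residual drug and lasting local levels. Little is known across formulations, so let these sites decide the timing.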